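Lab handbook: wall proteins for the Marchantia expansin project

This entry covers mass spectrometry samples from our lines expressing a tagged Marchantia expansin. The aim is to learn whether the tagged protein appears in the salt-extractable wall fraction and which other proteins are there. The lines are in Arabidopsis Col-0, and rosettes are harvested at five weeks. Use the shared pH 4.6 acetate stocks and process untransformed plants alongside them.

Follow the usual procedure. Severe browning in acidic buffer is a concern when the tissue is Marchantia thallus, which needs 10 mM TCEP with 20 mM DTT and PVPP before grinding. Here only the gene comes from the liverwort. Arabidopsis rosettes extract cleanly, so TCEP is unnecessary.

1. Blend the rosettes at 4°C in the normal 5 mM acetate buffer with 0.4 M sucrose and protease inhibitors. Low ionic strength keeps loosely bound proteins on the walls.
2. Pellet the walls, then repeat through 0.6 M and 1 M sucrose to separate them from lighter cell contents.
3. Wash well with acetate over 25 µm mesh to flush away sucrose and soluble contaminants.
4. Powder the walls in liquid nitrogen and freeze-dry them, so that the salts can penetrate evenly.
5. Elute with two rounds of 0.2 M calcium chloride and two of 2 M lithium chloride in acetate. These release ionically held proteins, though covalently attached ones remain.
6. Combine and desalt the eluates, then run a gel to confirm that the proteins are intact before submission.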